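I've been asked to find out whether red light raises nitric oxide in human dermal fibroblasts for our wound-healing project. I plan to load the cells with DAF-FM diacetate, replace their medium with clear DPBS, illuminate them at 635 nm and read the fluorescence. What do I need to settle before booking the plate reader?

I need to choose a fuel, because clear buffer alone could hide a response. In hTERT-RPE cells, this light raises the signal with pyruvate, leaves it flat without substrate and lowers it with succinate. Their baseline is also severalfold lower without pyruvate. Nobody has pinned down why, and fibroblasts may behave differently, so I should check mine. I'll start with 8 mM sodium pyruvate and run plain DPBS and any other candidate fuel on the same plate, comparing each buffer's lit wells with its own foil-covered wells before I choose.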